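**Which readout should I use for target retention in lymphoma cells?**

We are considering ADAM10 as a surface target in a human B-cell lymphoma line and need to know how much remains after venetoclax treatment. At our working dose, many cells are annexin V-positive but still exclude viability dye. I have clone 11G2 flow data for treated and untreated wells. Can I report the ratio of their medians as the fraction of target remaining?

Measure retention with an antibody to a different extracellular ADAM10 epitope, after checking it against surface biotinylation and knockout cells. On apoptotic T cells, 11G2 goes nearly dark although ADAM10-dependent shedding rises, probably because exposed phosphatidylserine tucks its epitope against the membrane. Your cells expose that lipid too, though the effect needs testing in your line.

Run both antibodies and calculate background-subtracted annexin-positive/annexin-negative ratios among intact cells. A disproportionate 11G2 drop suggests a hidden epitope, while similar drops suggest lost target. Until then, label your result "11G2 epitope accessibility."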